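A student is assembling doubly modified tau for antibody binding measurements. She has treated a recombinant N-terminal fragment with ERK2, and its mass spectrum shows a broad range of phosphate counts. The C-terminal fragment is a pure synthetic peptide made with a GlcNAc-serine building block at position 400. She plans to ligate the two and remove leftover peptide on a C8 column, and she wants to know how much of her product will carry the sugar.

Question 1: When does early phosphorylation cause trouble?

Answer: It matters when enzymatic glycosylation leaves a mixture needing enrichment. C8 does not detectably sort phosphorylated tau by sugar content, so glycosylation, enrichment and recycling must then precede the kinase.

Question 2: Does she have such a mixture?

Answer: She does not. The synthetic building block puts GlcNAc on every ligated molecule, so occupancy is complete.

Question 3: How should she proceed?

Answer: She should ligate and purify as planned, then confirm the full-length product by gel and mass spectrometry.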